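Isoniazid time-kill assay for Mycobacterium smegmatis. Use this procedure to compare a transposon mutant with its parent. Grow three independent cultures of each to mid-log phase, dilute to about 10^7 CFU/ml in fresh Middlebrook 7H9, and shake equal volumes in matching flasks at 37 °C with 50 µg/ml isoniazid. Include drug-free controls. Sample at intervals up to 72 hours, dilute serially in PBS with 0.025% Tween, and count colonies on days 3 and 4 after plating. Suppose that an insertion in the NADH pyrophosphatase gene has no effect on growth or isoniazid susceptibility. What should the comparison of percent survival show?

I am counting cells that can still form a colony, so I'll follow them from flask to plate. Both strains start in the same growth phase, at the same density and with matching aeration. They take up isoniazid, KatG activates it, and the resulting NAD adduct inhibits InhA. An NADH pyrophosphatase could in principle affect that adduct, but the supposition is that this insertion changes neither growth nor susceptibility, so both populations should die at the same rate.

Some survivors could multiply during the exposure. At 10^7 CFU/ml, a flask probably contains a few spontaneous resistant cells, and tolerant cells may also recover as the drug decays. Over 72 hours this could produce a plateau or rebound, with considerable scatter between flasks. To create a consistent strain difference, though, the insertion would have to alter the emergence or growth of those survivors, and I have no reason to expect that.

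During sampling, cells can clump or stick to plastic, so that several give one colony or none. Tween limits this, and any remaining loss should be similar for both strains. Drug also travels with the sample, but 100 µl of a tenfold dilution spread on roughly 25 ml of agar gives only about 0.02 µg/ml, far below an inhibitory concentration. Counting on days 3 and 4 should capture most recovering colonies, and equally so for two strains that grow alike.

I therefore expect the percent survival curves, each normalised to its own starting count, to overlap within experimental variation. Both should fall substantially and then may level off or regrow, with the greatest scatter at late times, while the drug-free controls grow alike. The procedure should correctly show no reproducible difference between mutant and parent.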